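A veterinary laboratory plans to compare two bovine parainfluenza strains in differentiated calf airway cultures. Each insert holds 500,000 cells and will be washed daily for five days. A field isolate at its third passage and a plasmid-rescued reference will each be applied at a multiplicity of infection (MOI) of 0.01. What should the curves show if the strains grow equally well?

Each side of this comparison rests on a single batch, made in its own way and standardized by one activity measurement. Such measurements leave other contents uncontrolled, so results can follow the batch. Cereal chemists meet this when amylase lots of equal labeled activity leave very different amounts of wholemeal starch undigested, possibly because the flour hinders some lots.

Infectious titer is the labeled activity here. It cannot tell us which stock will be handicapped, but influenza offers a lead: a twice-passaged isolate can appear inferior at MOIs of 0.01 and 0.1, yet equal a rescued virus at 0.001. Defective particles probably accompany intact virus into more cells as the dose rises. If the bovine stocks behave similarly, which needs testing, the isolate's curve will be flatter and the strain wrongly judged less fit.

The laboratory should therefore not trust 0.01 alone. It should apply 500, 5,000 and 50,000 infectious units of each virus to triplicate inserts, specifying the lowest dose, MOI 0.001, as primary. More inoculum should bring the peak earlier, so a lower peak is a warning. A shortfall restricted to the larger inocula should be treated as a probable stock artifact and retested with an independent stock.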